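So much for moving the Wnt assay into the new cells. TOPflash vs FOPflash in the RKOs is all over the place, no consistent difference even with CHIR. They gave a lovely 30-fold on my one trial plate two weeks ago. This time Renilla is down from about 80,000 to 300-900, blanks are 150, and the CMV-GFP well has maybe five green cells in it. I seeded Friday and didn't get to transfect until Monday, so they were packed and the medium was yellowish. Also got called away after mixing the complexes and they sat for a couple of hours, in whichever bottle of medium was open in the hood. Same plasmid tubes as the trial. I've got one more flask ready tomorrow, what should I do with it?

Repeat the trial conditions with freshly seeded cells. The transfection failed, as Renilla and GFP both show, so those ratios are just noise. Overgrown cells are the likeliest cause, followed by the long wait and possibly serum in the mixing medium.

1. Split the flask tomorrow while it's still subconfluent, and keep some going as a backup. Seed as in the trial, or about 100,000 cells per 24-well, aiming for 60 to 80% confluence the next day.
2. Make complexes in fresh Opti-MEM or serum-free medium with the trial's DNA and reagent amounts. Add them after 10 to 20 minutes, or whatever your reagent specifies.
3. Include TOP and FOP, each with vehicle and CHIR, in triplicate, plus GFP and untransfected wells.
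4. Check GFP at 24 hours. If plenty of cells are green, add CHIR at the trial dose and read 16 to 24 hours later.
5. Look at raw Renilla before calculating ratios. It should be back in the tens of thousands.

If GFP is still sparse, suspect the transfection reagent, so try a fresh tube alongside yours on the backup cells. If both fail, test for mycoplasma and thaw a new vial. If Renilla recovers but TOP doesn't respond, make fresh CHIR.

Your 30-fold trial shows that the assay works in RKOs, so I'd expect it to come back.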